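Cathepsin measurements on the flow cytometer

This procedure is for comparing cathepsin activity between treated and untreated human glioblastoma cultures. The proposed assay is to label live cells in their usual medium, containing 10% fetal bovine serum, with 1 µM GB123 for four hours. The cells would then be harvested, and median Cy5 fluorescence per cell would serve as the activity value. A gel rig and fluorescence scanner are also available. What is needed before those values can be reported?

The detail that matters is that an always-fluorescent probe is being used in serum with a detector that cannot separate proteins. On gels of glioblastoma cells labeled this way, GB123 gives a strong band near 66 kDa, apparently serum albumin, that does not require its reactive warhead. A cytometer adds up all the Cy5 a cell carries, whichever protein holds it.

1. For each condition, label parallel cultures with GB123 and with GB125, its nonreactive amide analog. Handle them identically, so that the control shows what is labeled without a warhead.
2. Include a GB123 culture pretreated with a cathepsin inhibitor. The cathepsin bands disappear after this treatment, which identifies them.
3. Lyse part of each sample, run the lysates side by side on SDS-PAGE and scan for Cy5. This separates signals that the cytometer merges.
4. Score any band that is strong with both GB123 and GB125 as background. Expect one near 66 kDa, and do not take it alone as a sign of a contaminated control.
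5. Measure cathepsin B and cathepsin L individually. Both run well below the background band, so these values exclude it.
6. To reduce background when cathepsin L is the question, use the quenched probe GB119, which stays dim until it reacts with its target. Keep GB123 for cathepsin B, because GB119 labels little or none of it in cultured cells.

Will this guarantee a clean cytometry value? No. You can rely on the individual gel bands, and on GB119 giving a weak 66 kDa band, though not an absent one. The band is known from gels, however, and its share of whole-cell fluorescence is unknown. GB119 on the cytometer is therefore worth trying for cathepsin L, with a gel of the same samples as the check. Base the reported activity comparison on the separate cathepsin bands.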